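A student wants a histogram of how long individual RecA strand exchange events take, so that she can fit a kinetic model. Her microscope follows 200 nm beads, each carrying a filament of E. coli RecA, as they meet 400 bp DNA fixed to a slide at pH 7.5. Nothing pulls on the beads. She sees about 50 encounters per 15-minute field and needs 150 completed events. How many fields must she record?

Each usable trace passes three filters. A bead first lingers beyond free diffusion, meaning over 200 ms. That encounter becomes wash-resistant with probability p. The tether then moves like a full-duplex standard with probability q, roughly 0.65. Thus F fields with E encounters each yield N = FEpq products, and

F = N / (Epq).

The decisive term is p, which depends on the target's ends. For fully paired DNA at pH 7.5, p approaches zero and F becomes impractical. At pH 6.5, p is around 0.05, requiring about 93 fields. Single-stranded ends, which probably ease invasion, lift p to roughly 0.1–0.2 at either pH. Taking 0.15 gives 150 / (50 × 0.15 × 0.65), or 31 fields.

She should therefore anneal a 320-nucleotide outgoing strand to the middle of a 5′-anchored 400-nucleotide strand fully complementary to the invader, leaving two 40-nucleotide tails. Gel purification removes bare anchors that would inflate p, and omitting RecA should leave only about 0.01.

These probabilities are thinly established, so she should measure both in a pilot. Her model must also allow for initiation by annealing at a tail.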